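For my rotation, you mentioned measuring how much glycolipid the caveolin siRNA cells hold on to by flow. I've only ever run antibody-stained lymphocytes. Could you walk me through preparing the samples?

It is much like antibody staining, except that you label attached cells, and for hours. Caveolae bud slowly, so losing them can increase retention after sustained loading while brief uptake looks normal. Assuming we use BODIPY-lactosylceramide or BODIPY-GM1, start with this:

- Use 12-well plates, about 70% confluent, 48 to 72 hours after transfection. Include nontargeting siRNA, unlabeled cells for each siRNA, and spare wells to confirm knockdown by western blot.
- Rinse with serum-free HEPES-buffered medium, then load with 5 µM lipid complexed to defatted BSA for 3 hours at 37 °C. Wash and chase without probe for 1 hour at 37 °C.
- Label control wells for 30 minutes on ice and wash. Harvest one set to measure binding, and warm another for 15 minutes. Both should match between siRNAs.
- To measure only internal lipid, strip the surface with six 10-minute washes in cold 5% defatted BSA. A stripped well that was never warmed gives your background.
- Trypsinize briefly, wash cold, resuspend in about 300 µL PBS with DAPI, and strain. Skip fixation and your usual FACS buffer, since serum and BSA extract the probe.

Keep the tubes dark on ice and run them promptly. These cells are much larger than lymphocytes, so lower the scatter voltages. Collect 10,000 live singlets in the FITC channel, subtract the unlabeled median, and express retention relative to nontargeting cells.

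The effect is not consistent between labs and may not hold for our cells or a partial knockdown. Try a practice plate first, varying concentration and loading time separately, then do three independent transfections.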